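A hasty reader of a radioactivity map would count every hotspot as a radioactive particle. In a high-voltage gas detector, however, dust and air pockets on a resin section also make spots, probably by electrical discharge. Their signals fade or climb over time, whereas a long-lived source holds steady.

A cell biologist may likewise take less circular mitochondria as proof of fusion into tubules. Yet if they begin as dots, fragmentation can also reduce their roundness, probably through budding. An independent size measurement helps to tell which has happened.

In both cases, two origins give one appearance, and the expected origin gets credit for both.

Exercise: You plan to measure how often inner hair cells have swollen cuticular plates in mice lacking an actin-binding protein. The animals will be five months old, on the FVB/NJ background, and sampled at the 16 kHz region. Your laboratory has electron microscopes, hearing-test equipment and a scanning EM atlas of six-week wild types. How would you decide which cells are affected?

Solution: A raised surface, like a hotspot or an elongated outline, does not reveal its origin. The comparison tells us to seek a second source, but only knowledge of the strain identifies it. Wild-type FVB/NJ plates can enlarge and bear a small knob by about four months while hearing remains good. This finding rests on one colony and has no known cause. Scoring against the atlas would probably charge ordinary ageing to the mutation.

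Unlike dust, these knobs cannot be cleaned away, so they belong in the reference. Image five-month FVB/NJ wild types at the same position and viewing angle, and derive separate criteria for apical area and knobs. Since the genotypes may still look alike from above, examine radial sections by transmission EM. Accept a homogeneous, dense plate as normal, even with an overhang, and score a discontinuous or displaced plate as affected.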